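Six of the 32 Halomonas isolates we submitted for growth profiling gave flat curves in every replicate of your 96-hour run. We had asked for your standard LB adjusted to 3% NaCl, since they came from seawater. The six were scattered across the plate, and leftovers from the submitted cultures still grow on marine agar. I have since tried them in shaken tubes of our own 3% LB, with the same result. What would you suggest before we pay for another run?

I would hold off on another run and first test the six in LB with 8% NaCl (80 g/L, counting the salt already in the LB). Halomonas often need more NaCl in LB than in marine media, so 3% can be too low even for seawater isolates. Failing that, they may need more magnesium, or possibly calcium or potassium, which marine agar supplies. Your tube results and the scattered well positions argue against a plate problem, and growth on marine agar shows the cultures are alive.

Set up shaken tubes of the six, plus two isolates that grew well. Compare 3% and 8% LB, with Marine Broth as the positive control. Extra NaCl may not rescue all six, so also try 3% LB with 20 mM MgSO4, and LB's tryptone and yeast extract in artificial seawater without extra NaCl. Include that seawater medium with quarter-strength nutrients. Adjust all to about pH 7.5, and sterilise the salts separately to limit precipitation. Start at about OD600 0.01 and follow for 96 hours at the run temperature.

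If 8% NaCl or magnesium restores growth, that change is all you need. If only the seawater versions work, use complete salts, and if only the dilute one does, LB is too rich. Should Marine Broth alone succeed, filter it clear and use that for profiling. Passage the cultures once more in your chosen medium to exclude carryover, and check that an uninoculated sample stays clear for 96 hours, since precipitate distorts the readings.

For the rerun, send us the exact recipe and ask for precultures and blanks in that medium. If you want to compare all 32, run them together, because the new medium may change the other 26 curves too. Some may prefer lower salt, so check them in tubes before choosing 8%. If you only need curves for the six, include two or three previous growers as references. The existing data remain useful, with those six recorded as showing no growth in LB with 3% NaCl.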